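An early milestone exaggerates success if something harder comes afterwards. I've been reading about black pepper embryos, which readily become plantlets in sucrose medium but root weakly and often die in pots. Why glucose does better is unsettled. Anyone planning from plantlet counts alone would run short of plants.

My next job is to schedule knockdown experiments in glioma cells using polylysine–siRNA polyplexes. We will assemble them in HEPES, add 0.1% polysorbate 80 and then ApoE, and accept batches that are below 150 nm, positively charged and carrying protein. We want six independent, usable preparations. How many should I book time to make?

"Usable" is being decided before the demanding step, so my yield could be inflated. Accepted batches are my plantlets, and entering cells is surviving the pot. I might schedule six replicates of nothing.

Polysorbate anchors ApoE on solid particles, but can abolish uptake of polyethyleneimine (PEI) and nylon-3 polyplexes despite normal size and charge and extra bound ApoE. For polylysine that is only a suspicion, so I'll book a pilot first. It will compare trypan-blue-quenched uptake of precoated, directly coated and uncoated polyplexes with free siRNA. My default will be direct coating, at 12.5 µg/mL ApoE for an hour. Since that helps PEI only slightly and a hydrophobic polymer more, I'll set the batch number after seeing the pilot's effect and scatter.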